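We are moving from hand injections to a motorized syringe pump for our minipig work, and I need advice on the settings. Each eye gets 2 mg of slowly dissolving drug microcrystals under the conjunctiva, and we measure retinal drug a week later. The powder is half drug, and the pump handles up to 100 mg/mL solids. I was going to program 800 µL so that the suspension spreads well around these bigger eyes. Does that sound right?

Start near 40 µL, calculated as dose/(drug fraction × maximum solids), or 2 mg/(0.5 × 100 mg/mL). At the same dose, a concentrated deposit of slowly dissolving crystals can deliver several times more drug to the retina. Spreading adds scleral contact but may also increase removal by conjunctival blood vessels and lymphatics. Assay the pump's output and inject posteriorly. The supporting evidence is limited and may not transfer to minipigs, so compare retinal levels against your 800 µL setting, changing only the amount of saline.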